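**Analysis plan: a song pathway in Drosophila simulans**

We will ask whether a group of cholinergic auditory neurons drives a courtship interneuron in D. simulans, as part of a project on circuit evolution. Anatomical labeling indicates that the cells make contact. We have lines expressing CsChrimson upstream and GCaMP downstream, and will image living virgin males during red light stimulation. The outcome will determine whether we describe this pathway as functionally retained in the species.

Silence in saline will not be scored as evolutionary loss, because ongoing inhibition can make a working pathway undetectable across stimulation patterns.

We will first deliver four 5 s trains (10 ms pulses, 40 Hz), 20 s apart. If the dendrites do not respond, we will incubate for 15 minutes with 150 µM picrotoxin and 50 µM CGP54626 and restimulate without washout. We will also test the mixture with 300 µM picrotoxin. Because these concentrations rest on one connection, their suitability here is uncertain. Retinal-free males will undergo identical treatment, so that spontaneous activity released by the blockers is not mistaken for transmission.

The primary outcome will be dendritic (F − F0)/F0, with F0 averaged from 10 s to 0.2 s before onset. We will integrate it from onset through 1 s after offset, relative to the final prestimulus second. Per-fly means, from 10-20 flies per group, will enter Holm-corrected Mann-Whitney tests.

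Both conditions will be reported. Stimulus-locked responses exceeding controls will support retention without proving monosynaptic transmission. Otherwise, the pathway will be classed as unresolved.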